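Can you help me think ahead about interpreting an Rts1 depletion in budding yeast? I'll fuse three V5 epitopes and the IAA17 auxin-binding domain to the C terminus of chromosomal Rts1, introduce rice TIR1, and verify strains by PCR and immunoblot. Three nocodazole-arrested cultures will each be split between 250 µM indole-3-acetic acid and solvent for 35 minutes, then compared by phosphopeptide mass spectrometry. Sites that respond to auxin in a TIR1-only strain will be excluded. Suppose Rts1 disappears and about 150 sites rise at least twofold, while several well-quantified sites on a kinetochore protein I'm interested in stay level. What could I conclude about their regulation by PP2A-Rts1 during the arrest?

You could conclude that PP2A-Rts1 is not detectably controlling the phosphorylation level of those sites during the arrest, over the 35 minutes tested. That is an informative negative, because the sites were well quantified, Rts1 disappeared, and many other sites responded in the same samples.

The comparison does depend on tagged Rts1 working before auxin is added. If the V5-IAA17 fusion had inactivated it, both halves of each culture would already lack its activity, and even true targets would stay level. PCR and immunoblotting would not reveal that. Your 150 rising sites answer the question, though: removing an inactive protein would not produce that response, and the TIR1-only filter excludes effects of auxin alone. A partly weakened fusion would shrink the changes, but its targets should still rise when the remaining activity is removed. To hide your sites completely, the tag would have to abolish their regulation selectively while sparing about 150 others, and nothing here points to that.

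I would report the individual ratios with confidence intervals alongside the responding sites, and state that phosphorylation at these kinetochore sites was unchanged after acute Rts1 depletion in nocodazole-arrested cells. The claim applies to the sites you measured at this stage of the cell cycle, and within that scope it argues against PP2A-Rts1 being needed to keep their phosphorylation down.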